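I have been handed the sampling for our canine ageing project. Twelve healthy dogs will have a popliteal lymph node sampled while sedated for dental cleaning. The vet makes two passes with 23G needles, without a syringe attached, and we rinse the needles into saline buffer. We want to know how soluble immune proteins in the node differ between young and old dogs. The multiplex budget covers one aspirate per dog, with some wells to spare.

My instinct is to take the first pass, since it should be least bloody. But a needle holds microliters, and rinsing dilutes that roughly a hundredfold. Recovering too little is my bigger risk. The second pass tends to give richer, more consistent profiles, so its first flush will be my default.

I will use a fresh needle per pass and flush each four times with 1 mL of ice-cold PBS into separate tubes. After five minutes at 400 g, the supernatants go separately to −80°C. Only cells get pooled, because later flushes would dilute the protein.

I will note redness without rejecting tubes for it. To test for carryover, I will fill an identical needle with each dog's capillary blood, flush it with 1 mL, and process it alike. Proteins detected only in the aspirate, under one detection rule, are hard to blame on blood.

The evidence for this preference is thin and comes from human neck nodes. I will first compare both passes in a few dogs on aspirate-only protein count, overall abundance, and correlation between animals.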